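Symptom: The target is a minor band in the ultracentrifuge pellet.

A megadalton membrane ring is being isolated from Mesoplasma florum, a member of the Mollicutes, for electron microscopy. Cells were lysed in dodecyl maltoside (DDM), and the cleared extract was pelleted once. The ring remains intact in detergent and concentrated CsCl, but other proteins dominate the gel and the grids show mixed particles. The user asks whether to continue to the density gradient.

A high-speed pellet collects anything large enough to sediment, including small proteins attached to a larger scaffold. In Gram-negative bacteria, that scaffold can apparently be undigested peptidoglycan carrying OmpA-like proteins, which then follows the target through a gradient. Such samples call for digesting the resuspended pellet with lysozyme and EDTA at 37 °C and pelleting it again.

Mollicutes have no peptidoglycan, so that cause is excluded here. Lysozyme would have no substrate, and warming would only risk proteolysis. A mixed first pellet is normal, because ribosomes and other large assemblies also sediment. Continue to the gradient as planned, starting at step 4 if the existing pellet is fresh.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Remove debris at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
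4. Resuspend the pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA.
5. Add CsCl to 30% (w/v), and run at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
6. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM. Pellet and resuspend it to remove CsCl.
7. Find the ring by SDS-PAGE and negative staining. Identify the major bands by mass spectrometry, because contaminants can match subunits in size.
8. If a subunit deletion mutant is available, confirm that it lacks the particles.

If the peak remains mixed, let the identities of the contaminants guide the next separation. Before interpreting the architecture, compare a second detergent, since rings can stack artificially and loosely bound partners may have been lost.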